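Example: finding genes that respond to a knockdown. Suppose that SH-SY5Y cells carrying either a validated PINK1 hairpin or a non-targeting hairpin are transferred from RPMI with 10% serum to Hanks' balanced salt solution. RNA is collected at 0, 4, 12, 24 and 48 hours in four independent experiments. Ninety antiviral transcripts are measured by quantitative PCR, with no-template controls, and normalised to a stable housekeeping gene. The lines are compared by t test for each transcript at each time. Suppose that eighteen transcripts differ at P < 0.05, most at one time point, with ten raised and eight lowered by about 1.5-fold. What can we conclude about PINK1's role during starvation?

Quantitative PCR responds to the amount of each cDNA relative to the housekeeping gene, so variation in culture, extraction and reverse transcription produces signal just as regulation does. The useful question is what would appear if PINK1 had no effect at all. Ninety transcripts at five times give 450 tests, of which about 22 should reach P < 0.05 by chance. Those hits would mostly be isolated in time, modest in size and divided between increases and decreases. The eighteen observed fit that description. Correlation among transcripts makes the chance count more variable, but does not make eighteen an excess.

Hairpins can also provoke interferon signalling independently of their target. That would tend to raise many antiviral transcripts together across successive times, however, so it is a poor explanation for this scattered pattern.

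These data therefore give no evidence that PINK1 regulates antiviral transcripts during starvation, and the eighteen should not be reported as responsive genes. Small effects, or roles outside this panel, remain possible. The next step is to model each transcript's whole time course, testing knockdown and its interaction with time, with false discovery rate control across transcripts. Probably few or none will survive, and any that do need confirmation in fresh cultures with a second hairpin or rescue.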